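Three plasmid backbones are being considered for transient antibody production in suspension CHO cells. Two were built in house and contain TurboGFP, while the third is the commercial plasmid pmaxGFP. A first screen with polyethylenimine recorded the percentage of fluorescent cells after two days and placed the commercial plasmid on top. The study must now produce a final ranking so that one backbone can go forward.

Before ranking anything, we will give all three backbones the identical TurboGFP insert, matching its position and translation start context. Kinship between GFPs does not guarantee equal detection. The native pmaxGFP reporter yields brighter cells than TurboGFP and pushes more of them past the gate, so the commercial backbone's lead may come from its reporter.

Matched plasmids will be transfected in equimolar amounts on separate days and gated against a nonfluorescent control. Each house vector's percentage and intensity will be divided by that day's values for the commercial backbone carrying TurboGFP. Only these ratios will determine the ranking.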